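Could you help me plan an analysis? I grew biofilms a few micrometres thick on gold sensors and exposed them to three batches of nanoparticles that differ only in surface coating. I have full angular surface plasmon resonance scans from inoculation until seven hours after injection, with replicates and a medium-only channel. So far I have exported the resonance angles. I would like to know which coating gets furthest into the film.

The plasmon senses only the bottom 300–400 nm of your film, where arriving particles raise the angle but loosening can lower it. The angle can therefore fall for roughly eight hours whether or not particles penetrate, which covers your whole exposure. Particles near the gold also scatter or absorb light, making the dip shallower, so depth is your better early readout.

1. Return to the raw scans and fit each dip locally for its minimum reflectivity R. Do not normalise scans individually.
2. Calculate ΔR = R(t) − R(t₀), where t₀ is injection, and subtract the medium-only change.
3. Rank coatings by the size and speed of any sustained rise beyond replicate variation, even if the angle is falling.
4. Confirm depth by confocal imaging, because restructuring can also raise R.
5. Next time, record for 24–48 hours. A late angle rise above baseline supports accumulation at the base.

Avoid relying on the waveguide feature, which can fade away. This approach has been tested only narrowly, and small or plain silica particles may penetrate without measurably raising R.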